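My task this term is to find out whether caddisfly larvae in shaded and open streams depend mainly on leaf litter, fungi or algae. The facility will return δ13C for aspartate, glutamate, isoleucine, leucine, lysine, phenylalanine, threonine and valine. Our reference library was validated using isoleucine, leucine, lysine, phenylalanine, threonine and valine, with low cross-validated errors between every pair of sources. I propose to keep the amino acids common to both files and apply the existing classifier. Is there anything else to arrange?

A hasty verdict would be that going from eight amino acids to six invalidates the published accuracy. That would be wrong here, and it would send me off rebuilding a sound model.

The trouble I have in mind comes when consumers lack an amino acid that the library uses. Matching the files then takes information away from the references, and two sources can merge while the classifier goes on naming them. In that situation I would fit the full and reduced libraries, centring each over its own panel, and compare cross-validated errors for the pairs I need.

So which file loses columns? Only the larval one does. Aspartate and glutamate played no part in the validation, and all six library amino acids will be measured in my animals. A refit on the shared panel would just reproduce the existing model.

That leaves the ordinary procedure.

1. I will remove aspartate and glutamate from the larval table before doing any arithmetic.
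2. For each larva, I will add the δ13C values of isoleucine, leucine, lysine, phenylalanine, threonine and valine and divide by six.
3. I will subtract that mean from each of the six values, and confirm that the results sum to zero apart from rounding. The order matters, because a mean taken over eight would shift the larvae relative to the references.
4. I will make sure the references are centred over the same six and that the columns match by name.
5. I will apply the existing discriminant model and tabulate assignments to litter, fungi and algae for shaded and open streams.

The published errors for each pair of sources describe this very panel, so I can cite them as the library's performance. I am keeping the six shared amino acids and going ahead with the classifier as it stands.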